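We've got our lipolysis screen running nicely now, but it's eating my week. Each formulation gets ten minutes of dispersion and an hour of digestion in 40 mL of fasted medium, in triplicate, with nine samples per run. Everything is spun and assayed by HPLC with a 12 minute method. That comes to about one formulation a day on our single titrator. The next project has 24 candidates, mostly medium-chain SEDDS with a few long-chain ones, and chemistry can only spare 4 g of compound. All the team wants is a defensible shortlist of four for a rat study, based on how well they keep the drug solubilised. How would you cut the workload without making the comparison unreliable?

I'd screen all 24 once with a shortened method, then replicate only the best eight. Triplicates of obvious losers are where your week is going.

Keep the ten minute dispersion, digest for 30 minutes, and sample just before adding enzyme and at 5 and 30 minutes. Medium-chain systems digest quickly, so most failures show by then. Don't drop the 5 minute sample, and inhibit its lipase immediately. Near saturation, they can briefly lose drug to precipitate and a dense oil just above the pellet, then partly recover, so the endpoint can miss the minimum. The timing may differ for your drug, so check it with one fully sampled run.

Give the long-chain ones the full hour and assay any oil layer separately, since undigested oil can flatter them. Four or five runs a day should be realistic, with HPLC overnight. Include a reference formulation daily to measure your variability, use one pancreatin lot, and randomise the order.

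Budget the compound first. If your electrode and stirrer allow it, drop to 20 mL at the same formulation-to-medium ratio, checking that the reference behaves as before. At 0.5 g of formulation and 50 mg/g, for example, 55 runs use about 1.4 g before handling losses. Set the rat supply aside now, and test at the intended rat loading, dropping anything that can't dissolve that dose or precipitates heavily on dispersion.

Rank on the area under the solubilised concentration curve over the shared 30 minutes, with the rule agreed beforehand. Advance the top eight, plus any within the reference's scatter of the cutoff. Run those in triplicate for the full hour, adding 15 and 60 minute samples to catch recovery or late precipitation, and check mass balance on the final sample. The whole job should take about three weeks.

If the titrator still limits you, run the first round in parallel tubes with stronger buffer. Check the final pH, because medium-chain lipids release a lot of acid, and confirm that three known formulations rank as usual. I'd stay with the pH-stat if your drug ionises near the working pH.

Among close finishers, choose different compositions and include the best long-chain candidate, because lipolysis often underrates formulations that precipitate in the vessel but absorb well in rats.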